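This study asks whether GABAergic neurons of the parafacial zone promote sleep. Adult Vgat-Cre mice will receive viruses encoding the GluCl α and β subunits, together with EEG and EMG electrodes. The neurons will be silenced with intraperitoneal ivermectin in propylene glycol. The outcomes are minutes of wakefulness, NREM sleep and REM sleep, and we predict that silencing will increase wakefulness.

Comparing ivermectin with vehicle within these mice is the natural analysis, but it could falsely confirm our prediction. At 10 mg/kg, ivermectin alone can increase waking and reduce both NREM and REM sleep. We will therefore add identically operated β-only mice, which lack functional channels.

We will try 5 mg/kg first, since it can silence cells while sparing control sleep, whereas 2.5 mg/kg appears ineffective. Evidence for this window is thin, so controls will undergo 24 hours of baseline recording and at least 48 hours after dosing. We will accept a dose only if no state shifts, confidence intervals exclude changes as large as our target effect, and second-day electrophysiology confirms silencing in two-subunit mice.

Both groups will then receive vehicle followed by ivermectin at the same circadian time, with four days of recording. Each day's light and dark phases will be analyzed separately. The estimate will be (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in controls, tested as the group × treatment interaction.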